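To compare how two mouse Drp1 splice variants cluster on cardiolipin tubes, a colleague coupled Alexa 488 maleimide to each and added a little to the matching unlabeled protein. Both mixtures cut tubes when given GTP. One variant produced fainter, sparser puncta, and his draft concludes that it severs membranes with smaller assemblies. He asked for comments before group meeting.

Test each conjugate by itself for tube binding and for faster GTP hydrolysis when cardiolipin liposomes are added, using its unmodified parent as the reference. Replace any that fails either test. Faint puncta could reflect damaged probe while invisible protein does the severing.

For human isoform 3, this dye can virtually eliminate stimulation, whereas BODIPY-FL iodoacetamide can spare it, possibly with aggregation. Both GFP orientations compromise function, though half C-terminal mEGFP fusion and half unlabeled protein is usable. The evidence is inconsistent across labs, so evaluate candidates separately for each mouse variant.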